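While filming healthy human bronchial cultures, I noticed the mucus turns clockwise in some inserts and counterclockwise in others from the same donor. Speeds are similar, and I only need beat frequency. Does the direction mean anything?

No, the direction doesn't matter for your purposes, and both are seen in healthy cultures. In an insert, the cells have no airway axis to follow, so neighboring cilia align with each other as they mature, and the circular wall steers the flow into a swirl that can run either way. Rotation is a good sign of coordinated beating and adequate hydration.

The mucus itself matters more, because it loads the cilia and adds moving debris to the video. Unless you want the frequency under native mucus, wash the apical surface with warm PBS for about 10 minutes, remove the liquid, and allow a consistent recovery of 30 to 60 minutes in the incubator, since washing can briefly change the beat rate.

Film at 37°C with humidity, at 120 frames per second or more for a few seconds per field. Take five to ten fields per insert, away from the wall and any central mucus plug, and average them to give one value per insert. Expect roughly 8 to 15 Hz, and check stage temperature first if readings drift. You can pool the clockwise and counterclockwise inserts.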